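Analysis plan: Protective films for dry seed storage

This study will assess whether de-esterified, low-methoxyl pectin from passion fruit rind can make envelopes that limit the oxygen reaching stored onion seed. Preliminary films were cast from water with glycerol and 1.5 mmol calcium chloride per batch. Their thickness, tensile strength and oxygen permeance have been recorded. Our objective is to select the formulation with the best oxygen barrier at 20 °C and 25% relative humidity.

The natural first experiment is a series of increasing calcium chloride doses. However, high doses can crack films, and this salt acidifies the solution to around pectin's pKa of 3.5, where only half the carboxyl groups carry a charge. Weakly basic calcium salts raise the pH to about 4.4–4.8 and can lower oxygen permeance, plausibly by making more groups available for crosslinking.

We will therefore fix calcium at 1.5 mmol and vary its source, using 279 mg anhydrous propionate, 264 mg acetate monohydrate or 167 mg anhydrous chloride. Each formulation will be cast in independent replicate batches, with pH recorded after cooling.

The primary outcome will be oxygen permeance multiplied by thickness, measured under the storage conditions. We will report each salt's ratio to chloride with a confidence interval. Propionate is the preferred candidate because it also inhibits mold.

Adoption will require a ratio clearly below one, since evidence from other laboratories is mixed and glycerol may alter the gain. Because salt and pH change together, this design cannot establish the mechanism.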